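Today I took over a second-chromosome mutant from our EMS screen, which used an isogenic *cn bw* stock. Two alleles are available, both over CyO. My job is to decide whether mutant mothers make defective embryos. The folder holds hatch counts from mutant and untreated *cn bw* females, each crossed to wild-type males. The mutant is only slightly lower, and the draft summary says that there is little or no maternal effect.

I should run both CyO sisters and *cn bw* females as controls, and find out when the embryos fail before accepting that summary. An untreated inbred stock can lose something like half its eggs, so matching it is no evidence of health. The sisters alone could mislead me the other way, since they can mask recessive background defects.

First, I will cross the two alleles together to complement unrelated EMS hits, and mate all three kinds of mother to one wild-type stock.

Second, I will score 300 to 400 eggs each after 48 hours at 25°C, taking hatching as one minus the unhatched fraction. I will compare the controls first. A wide gap means these counts cannot establish a partial effect.

Third, I will fix short collections about 50 and 90 minutes after laying, at least 150 eggs per cross, and stain with DAPI. Through cycle 8, cycle ≈ 1 + log2(nuclei). Later cycles I will estimate from peripheral nuclei.

Fourth, I will fit an ordinal logistic regression of cycle on maternal genotype and collection time. The three pairwise P values, smallest first, face thresholds of 0.0167, 0.025 and 0.05, and I stop at the first miss.

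Fifth comes the step that separates the causes. I will see where *cn bw* embryos stall relative to the sisters' embryos. It may be before the first mitosis ends, but the evidence for that is thin and I must look in our stock. I will drop embryos stalled there from all genotypes, refit, and report both fits with the fractions dropped. Subtracting the parental failure rate would wrongly assume that everyone carries the same burden.

Finally, controls that now agree, with a mutant differing from both, support a maternal effect. If the mutant resembles *cn bw*, background suffices as an explanation. Detecting a mutation acting at that same stage would take outcrossing or transgenic rescue.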